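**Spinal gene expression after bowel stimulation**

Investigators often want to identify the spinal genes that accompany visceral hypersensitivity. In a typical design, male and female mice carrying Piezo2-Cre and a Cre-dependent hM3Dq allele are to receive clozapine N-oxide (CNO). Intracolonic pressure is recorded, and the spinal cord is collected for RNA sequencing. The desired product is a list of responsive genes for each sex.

Such a list is meaningful only if stimulation is confined to the colonic pathway. Females of this cross die at CNO doses that males tolerate, and much lower or intrathecal doses still cause dyspnea. Tissue from survivors could thus reflect respiratory distress. No safe, effective dose is known.

Build the cohort instead from Piezo2-Cre mice with no hM3Dq allele. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry in 20 µL of saline and distribute it among four sites in the colonic muscle, avoiding vessels and the lumen. Allow two months for expression. Take a baseline, administer 2 mg/kg CNO or vehicle intraperitoneally, and repeat the recording within one to two hours while observing respiration. At collection, confirm mCherry in the T13–L2 and L6 ganglia and its absence from L4.

Males serve as positive controls, because correctly targeted females may not become hypersensitive. This observation comes from one laboratory and does not exclude modest effects. Analyze each sex and test the sex-by-treatment interaction. Where pressure is unchanged, describe the genes as responses to afferent activation, since hypersensitivity has not been shown.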